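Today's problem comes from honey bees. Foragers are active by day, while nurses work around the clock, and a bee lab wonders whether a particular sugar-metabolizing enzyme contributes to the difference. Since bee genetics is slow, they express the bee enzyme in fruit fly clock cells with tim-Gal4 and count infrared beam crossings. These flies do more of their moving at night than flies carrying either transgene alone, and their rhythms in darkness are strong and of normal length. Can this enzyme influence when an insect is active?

Ask yourselves what was done to these flies. Their clock cells received a bee enzyme, and they also received the job of making an extra protein. Neither control has that job. With tim-Gal4, even β-galactosidase or luciferase can redistribute activity between day and night while period and rhythm strength stay normal. That could explain the whole result, and more flies would only measure it more precisely.

So here is what you do. Cross the driver to the bee construct, to UAS-lacZ, to UAS-luciferase and to a catalytically impaired bee construct. Match background and copy number, and vector and insertion site if you can. Add the outcrossed driver and all four outcrossed UAS lines, making nine genotypes. Record about 32 flies of each together, for five days in light-dark and at least four in constant darkness.

For every fly, calculate (D − N)/(D + N), where D and N are mean day and night activity. Treat the two lighting conditions separately, and look at D and N themselves, since quieter days and busier nights both lower the index.

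Next, compare the lacZ and luciferase flies with their own parental controls. That tells you how far, and in which direction, expression alone moves behavior.

Now comes the comparison that decides the matter. Using ANOVA with Tukey's test, ask whether the bee enzyme differs consistently from both unrelated proteins as well as from its parental controls. Check that differences among the UAS-only lines don't explain the gap. To credit catalysis, you also need a difference from the mutant at comparable protein levels. The mutant alone won't do, because it may retain some activity or still bind partners.

If the unrelated proteins reproduce the shift, you have no evidence of a specific effect. Until they are tested, specificity is unresolved. Our knowledge here comes from males and one driver, and the mechanism is untested, so measure the artifact in your own setup.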